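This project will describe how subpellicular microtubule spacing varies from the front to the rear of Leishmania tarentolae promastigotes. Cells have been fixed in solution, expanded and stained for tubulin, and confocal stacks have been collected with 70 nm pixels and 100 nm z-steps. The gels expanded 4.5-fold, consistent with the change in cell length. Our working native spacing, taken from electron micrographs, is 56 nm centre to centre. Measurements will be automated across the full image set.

The detection window will be set from the expanded corset itself. The gel-based prediction of 252 nm may miss the peak, because structures within a cell can expand unequally. The Trypanosoma brucei corset, for instance, can exceed its prediction by nearly a third. That correction cannot be assumed for another species.

We will first select about ten patches near the coverslip, covering front, middle and rear positions, with microtubules parallel to the image plane. Each will be average-projected through the corset layer only and Fourier-transformed. We will search perpendicular to the microtubules over 0.8–2 times the prediction, approximately 200–505 nm, and record the dominant band's limits as reciprocal frequencies.

A band will be accepted if its inverse transform reproduces the stripes and the complementary image largely lacks them. The automated window will be centred on the mean accepted period and span the variation among patches.

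We will report expanded spacings by position, with the apparent local factor (period divided by 56 nm) beside the gel factor. That local factor also carries any error in the electron microscopy reference. Spacings divided by 4.5 will not be presented as native dimensions.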